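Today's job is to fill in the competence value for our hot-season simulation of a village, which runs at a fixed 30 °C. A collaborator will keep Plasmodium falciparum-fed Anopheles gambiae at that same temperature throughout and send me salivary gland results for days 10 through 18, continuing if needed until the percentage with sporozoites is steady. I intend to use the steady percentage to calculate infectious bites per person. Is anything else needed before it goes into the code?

Do I owe this number a heat penalty? I remember that oocysts can badly exaggerate infectiousness above 28 °C. In a particular laboratory match of this mosquito and parasite, roughly six of every seven oocyst-positive survivors kept at 30 °C never show sporozoites in their glands. Had I been promised midgut counts, I would be asking for glands too.

Glands are exactly what I'm getting, however, and from the temperature I am simulating. Each positive mosquito has both established an infection and carried it through to the glands. The ones that failed at either stage sit in the denominator. Whatever the loss is in my collaborator's strains, the steady percentage contains it, and a further discount would make the village look safer than the data imply.

I'll pool the days on the plateau, divide gland positives by mosquitoes dissected, and calculate a binomial interval to carry through the simulation. Survival and incubation delay stay in their existing terms. The plateau value goes into the code unchanged.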